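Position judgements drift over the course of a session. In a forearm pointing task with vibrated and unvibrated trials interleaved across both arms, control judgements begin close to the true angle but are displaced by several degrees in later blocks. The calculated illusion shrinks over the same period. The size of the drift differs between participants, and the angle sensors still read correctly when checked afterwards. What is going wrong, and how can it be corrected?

Most likely, your control trials are contaminated by what the muscle did beforehand. Spindle signals depend on recent contraction, stretch and vibration, and if controls drift towards the illusory position, subtracting them shrinks the calculated illusion.

First plot raw vibrated and control judgements separately against trial number for each arm. If only the controls move, the shrinkage is a baseline problem. Then consider these causes in order.

1. Muscle history is carrying over through thixotropy and vibration aftereffects. Suspect this if control errors depend on that arm's previous trial. Before every trial, ask for a two-second co-contraction of the elbow flexors and extensors at the test angle, at about 20 to 30% effort, then full relaxation for five seconds. Keep the delay to the report identical across trial types, and leave one to two minutes after vibration before retesting that arm.

2. The felt position of the hidden, stationary arm is drifting. This would also appear in a session without vibration. Let participants move and see their arms between blocks, away from the test angles.

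3. The arm or vibrator is slipping. A sensor can read the cradle correctly while the elbow shifts within it. Mark the skin against the cradle and vibrator, and check alignment and strap tension every block.

4. The response to vibration is adapting. Suspect this if the illusion still shrinks once controls are stable, and use fewer trials or longer rests.

The quickest test is to run a few people until the drift appears, check the marks, then repeat control trials after conditioning alone and again after showing them the arm. Whichever step restores the baseline points to the cause.

If drift persists, take a baseline judgement just before each vibration and calculate the illusion from that pair. For existing data, use a mixed model with trial type, trial number, their interaction and the preceding trial type, allowing each participant their own slope.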